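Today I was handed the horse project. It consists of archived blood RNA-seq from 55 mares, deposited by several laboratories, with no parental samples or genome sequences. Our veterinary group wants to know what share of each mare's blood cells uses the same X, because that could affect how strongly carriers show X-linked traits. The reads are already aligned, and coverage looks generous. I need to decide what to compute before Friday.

Ordinarily I would read the X allelic ratio as that share, but archived samples can be lopsided on autosomes too. Neither filtering reference bias nor finding agreement along the X would warn me.

So I need two autosomes per mare, those closest to the X in length, processed exactly like it. I will fold reference fractions as max(r, 1 − r) and fit a folded normal per chromosome. If either autosome reaches 0.60, that mare is out. Because this threshold is empirical, I should verify that horse autosomes usually fall below it.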